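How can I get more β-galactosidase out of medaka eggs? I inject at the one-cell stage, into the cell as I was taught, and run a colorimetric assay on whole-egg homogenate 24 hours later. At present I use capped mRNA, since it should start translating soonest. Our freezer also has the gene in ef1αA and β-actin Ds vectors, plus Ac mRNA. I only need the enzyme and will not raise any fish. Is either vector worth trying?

Yes, use ef1αA, but put the needle in the yolk. Deliver 2–4 nL containing 10 ng/µL Ds plasmid and 100 ng/µL Ac mRNA. Swapping vectors alone will disappoint you, because both perform much like mRNA inside the cell. Only ef1αA improves markedly in yolk, reaching around 3.5 times its cytoplasmic level, and your homogenate recovers that enzyme even if it lies outside the embryo. Survival dips, so inject a quarter more eggs. This is known only from limited luciferase work, so compare both sites using your own color assay.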